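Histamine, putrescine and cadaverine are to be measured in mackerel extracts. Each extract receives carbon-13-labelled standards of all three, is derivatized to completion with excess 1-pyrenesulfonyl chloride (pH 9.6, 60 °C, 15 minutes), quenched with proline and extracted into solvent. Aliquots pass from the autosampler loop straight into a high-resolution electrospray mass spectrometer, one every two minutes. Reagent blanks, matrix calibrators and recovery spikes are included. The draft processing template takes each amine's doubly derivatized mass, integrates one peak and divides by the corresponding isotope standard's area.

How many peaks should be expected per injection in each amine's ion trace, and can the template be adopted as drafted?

The aliquot travels from the loop to the electrospray source without meeting a column. Nothing along that path separates one compound from another, so all three amines, their standards and the extracted matrix arrive together as a single plug, somewhat broadened by the tubing.

Could the chemistry still produce extra peaks? Putrescine and cadaverine each have two equivalent primary amines and give one expected doubly sulfonylated product. Histamine reacts at its side chain and at an imidazole nitrogen, so two positional isomers are possible. A column might resolve those, but here they share both an exact mass and an arrival time. Their signals add together, which suits a measurement of total histamine, and the labelled standard forms the same mixture.

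What about material left singly derivatized? It would appear at another mass, outside the chosen trace. The reaction is also driven to completion, and the standards are present beforehand, so variations in derivatization or extraction yield should cancel in the ratio. The proline derivative and hydrolysed reagent likewise have different masses from the targets.

Ion suppression could be substantial when a fish extract enters the source all at once. However, each carbon-13 standard experiences it at the same moment and to essentially the same degree as its analyte. The matrix calibrators will show whether sensitivity and linearity remain adequate, including any effect of natural isotopes contributing to the standard's signal.

Could something else hide within the peak? High resolution excludes most neighbours of the same nominal mass, though it cannot exclude a true isomer. That is a residual risk of flow injection, but nothing here suggests a significant isomeric interferent. Histidine, the obvious abundant relative in mackerel, differs from histamine by a carboxyl group and gives heavier derivatives. Reagent background and recovery already have their own controls.

Expect one peak per injection in each amine's trace, coincident with its standard. Adopt the template as drafted.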